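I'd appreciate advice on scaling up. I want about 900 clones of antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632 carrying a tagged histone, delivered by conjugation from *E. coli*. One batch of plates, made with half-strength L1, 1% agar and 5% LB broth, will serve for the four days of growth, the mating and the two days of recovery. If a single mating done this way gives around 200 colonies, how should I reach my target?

Most people would simply set up more matings, and that is right for you. There is an avoidable loss when antibiotic-treated CCMP 632 is raised on plain seawater agar and first meets LB at mating: both its harvest and its colonies per cell are less than half of what four days on 5% LB provides. Your growth plates come from the same batch as your mating plates, so your figure would already include that benefit. Five matings should give roughly 1,000 colonies. Keep your recipe and run five.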